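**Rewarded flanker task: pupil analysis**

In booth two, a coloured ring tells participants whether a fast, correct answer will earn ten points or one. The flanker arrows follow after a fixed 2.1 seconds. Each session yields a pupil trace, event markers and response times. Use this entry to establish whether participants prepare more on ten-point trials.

1. Measure dilation rate. The pupil lags behind last-moment effort, so size against a pre-cue baseline can miss reward effects.
2. Take cleaned condition averages from −700 to +300 ms around the arrows, before cognitive responses to them emerge. Stop at +200 ms if a light reflex is possible.
3. Regress each participant's pupil size on time in seconds and compare slopes between rewards, because steeper rises suggest more preparation.
4. Shift the window slightly and confirm the effect's direction, because these timings have had little testing.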